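A cutoff designed for typical specimens removes the real but atypical ones. In mass spectrometry, a default intensity filter can retain a metabolite's main ion while deleting its faint companions. The compound is still detected, but the software lacks the related ions needed to infer its mass.

Likewise, tiny immune cells from tumors carry currents so small that electrical leak distorts their apparent reversal voltage. Demanding the textbook voltage would probably disqualify many valid recordings. Both rules fail one class selectively.

**Exercise.**

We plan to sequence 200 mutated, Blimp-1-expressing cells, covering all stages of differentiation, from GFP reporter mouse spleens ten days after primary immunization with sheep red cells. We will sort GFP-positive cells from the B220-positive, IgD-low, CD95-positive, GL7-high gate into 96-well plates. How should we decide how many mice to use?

**Solution.** Every cell must show one trait strongly, and extra replicates cannot restore a class that lacks it. GL7 is our intensity filter. Germinal center cells apparently lose it as Blimp-1 rises, so this sample would overrepresent early stages.

Fix the gate first. Leave GL7 unrestricted and plot it against GFP. Keep GL7-positive cells, whether dim or bright, and GL7-low bright cells, which are also mutated. Discard GL7-negative dim cells, which are mostly germline, and conventional B220-intermediate, CD138-positive plasma cells. Then measure each retained fraction's yield in a pilot, and let the scarcest determine the number of mice.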